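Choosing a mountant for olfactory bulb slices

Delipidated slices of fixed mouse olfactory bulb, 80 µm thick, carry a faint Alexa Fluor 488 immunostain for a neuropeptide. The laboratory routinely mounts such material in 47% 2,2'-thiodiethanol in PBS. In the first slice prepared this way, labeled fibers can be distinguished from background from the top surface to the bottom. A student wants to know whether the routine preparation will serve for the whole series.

Begin with how a fiber produces a reading. At fixed microscope settings, its signal above background at depth z is approximately S(z) = N × B × T(z). Here N is the amount of dye, B is its detected brightness in the medium, and T is the fraction of signal surviving scattering and aberration.

Staining fixes N. Index matching raises T, but improves the image only if B does not fall by a larger factor. That trade-off matters when a xanthene such as Alexa Fluor 488 sits in iohexol or a related iodinated contrast agent, as it would in RIMS. Adding iohexol then lowers B, and weak stains call for replacing some of it with other solutes.

This mountant contains only thiodiethanol and saline buffer. With no iodinated agent present, there is no such loss to recover. The remaining requirement is adequate T at 80 µm, which the visible fibers at the bottom surface establish.

The student should therefore proceed as usual, equilibrating every slice in 47% thiodiethanol for the same time and imaging with identical settings.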